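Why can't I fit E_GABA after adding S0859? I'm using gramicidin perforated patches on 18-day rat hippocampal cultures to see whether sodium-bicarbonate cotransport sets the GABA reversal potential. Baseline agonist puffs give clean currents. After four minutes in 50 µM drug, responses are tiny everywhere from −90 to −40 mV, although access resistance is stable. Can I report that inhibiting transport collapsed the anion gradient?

No. In I = g(V − E_GABA), a changed gradient mainly moves the zero crossing. Your line has flattened, indicating lost conductance, which makes the crossing unreliable. S0859 can wipe out GABA-A responses at your dose, apparently postsynaptically, though the mechanism is poorly established.

Confirm this with isoguvacine in tetrodotoxin, using whole-cell recording with fixed chloride and strongly buffered pH. Calculate 1 − g_drug/g_baseline and compare it with vehicle. For your original question, repeat the perforated recordings after transporter knockdown, verify slower pH recovery, and claim involvement only if E_GABA shifts while conductance survives.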